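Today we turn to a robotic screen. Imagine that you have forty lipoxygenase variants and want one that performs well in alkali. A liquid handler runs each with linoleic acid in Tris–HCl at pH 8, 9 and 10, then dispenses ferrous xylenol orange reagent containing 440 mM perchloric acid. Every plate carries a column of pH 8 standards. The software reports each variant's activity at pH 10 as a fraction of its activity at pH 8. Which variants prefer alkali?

You cannot tell yet, because a variant that is indifferent to pH could look about twice as active at 10. You might expect so much acid to erase the sample's history, but color yield still depends on the starting buffer and pH. So reprogram the robot to dispense a standard series, including a blank, for each buffer and pH combination. Subtract the appropriate enzyme-free well from each reading, divide by that condition's linear slope, and take your ratios last. The effect's size is not widely established, so rely on your own slopes.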